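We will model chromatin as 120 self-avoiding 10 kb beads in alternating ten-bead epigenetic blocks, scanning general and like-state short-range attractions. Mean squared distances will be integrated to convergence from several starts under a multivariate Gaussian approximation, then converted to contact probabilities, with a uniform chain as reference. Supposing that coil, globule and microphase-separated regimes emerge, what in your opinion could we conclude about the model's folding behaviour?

The calculated contact map responds to one quantity for each bead pair, its mean squared separation. Under the Gaussian approximation, contact probability at short range falls roughly as that quantity to the power of minus three halves. The map therefore restates the distances, and the question is whether anything besides the intended interactions could produce their pattern.

The main candidate is the approximate treatment of excluded volume. A Gaussian distribution cannot carve out a hard core around each bead, so repulsion acts only on average, and densities, scaling exponents and transition thresholds can be inaccurate. To overturn the conclusion, however, this error would have to create whole regimes. Repulsion swells a chain, sufficient general attraction collapses it, and sufficient like-state attraction segregates connected blocks. All three follow from ordinary polymer physics without the approximation, so shifted boundaries are much likelier than invented states.

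If block-driven segregation were absent, the map would resemble the uniform reference, with contacts depending mainly on separation along the chain and on proximity to its ends. Repulsion that treats all beads alike cannot generate a checkerboard aligned with the ten-bead blocks. That pattern, strengthening with like-state attraction, is a specific signature.

A smaller concern is that self-consistent equations can settle into several solutions. Using several starts helps expose these, although it does not establish their relative populations or lifetimes, and a chain of 120 beads will have rounded crossovers where the approximation may suggest sharp transitions.

The supported conclusion is that these two attractions are sufficient for the model to form an open coil when both are weak, a mixed globule when general attraction dominates, and segregated epigenetic microphases when like-state attraction is strong. The qualitative phase diagram should stand, with its boundaries and absolute contact probabilities treated as approximate. Whether real chromatin folds this way is a separate question.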